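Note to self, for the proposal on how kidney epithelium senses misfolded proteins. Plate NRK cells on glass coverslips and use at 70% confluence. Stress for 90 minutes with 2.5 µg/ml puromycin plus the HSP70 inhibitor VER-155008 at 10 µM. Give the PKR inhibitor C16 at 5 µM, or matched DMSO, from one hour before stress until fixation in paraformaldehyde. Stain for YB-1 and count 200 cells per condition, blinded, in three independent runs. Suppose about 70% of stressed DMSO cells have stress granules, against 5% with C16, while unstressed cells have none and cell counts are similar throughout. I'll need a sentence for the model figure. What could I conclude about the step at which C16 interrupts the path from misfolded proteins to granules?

The comparison is 70% against 5% of cells with YB-1 granules, scored blind in three runs. Counting noise could hardly produce that gap. Matched DMSO accounts for the solvent, and similar cell numbers make selective loss of granule-bearing cells implausible. I would accept that C16 strongly suppresses the response as scored.

Placing the effect is harder. Puromycin releases truncated chains, and HSP70 inhibition hampers their handling. The proposed path then runs through a sensing kinase, eIF2α phosphorylation, reduced initiation and condensation of free mRNA with proteins. C16 is present before any of this begins, and I observe only the end, so a block anywhere would give the same count.

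Its label tempts me to put the block at PKR. However, C16 competes at the ATP site, and 5 µM is high enough that I cannot assume selectivity. Another eIF2α kinase could carry the signal, or C16 could inhibit a kinase needed for condensation itself. Even a fall in eIF2α phosphorylation would not identify PKR as the sensor.

Could C16 simply stop translation and deprive puromycin of nascent chains? That is not the expected result of inhibiting PKR, so I rank it lower, although these counts do not exclude it. Granules might also persist without YB-1, but this abundant mRNA-binding protein generally follows its RNA, and naming the marker keeps the claim accurate. The ambiguity that matters for a proposal about sensing is whether treated cells can assemble granules at all.

I will write, “C16 suppresses the formation of YB-1-positive stress granules during proteotoxic stress in NRK cells, at a step that remains to be determined,” and draw the inhibition against a bracket spanning the pathway. My one check will be the same C16 pretreatment followed by hippuristanol, which induces granules without needing eIF2α phosphorylation. Preserved granules would point to a block before assembly, while their loss would point to a shared downstream requirement. I am confident in that sentence, and equally sure that the present design cannot locate the step.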